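An antibody catches a sticky protein just as it leaves an endothelial cell, marking the exit but also obstructing it. Alone, this changes granule fusion little, as does an actin-disrupting drug. Together they make secretory granules fuse into each other, probably because membrane recovery stalls, and the drug gets the credit.

Fly anatomists face a related difficulty. A genetic line that marks chosen neurons brightly can apparently shorten their branches, possibly through toxicity, so a stunted cell gets drawn as typical. Each label leaves its own contribution in the result, where it is mistaken for biology.

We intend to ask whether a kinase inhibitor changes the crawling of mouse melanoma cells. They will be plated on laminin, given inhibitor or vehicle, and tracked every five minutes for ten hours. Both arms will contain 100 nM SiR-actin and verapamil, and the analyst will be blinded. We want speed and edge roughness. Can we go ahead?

Notice that the marker sits on the motor throughout the measurement. Sharing it between arms does not cancel its effects, because it may alter the baseline or act differently alongside a treatment. Our vehicle cells could be misshapen, like the fly neurons. Our inhibitor, like the actin drug, could be credited with ragged edges that arise only in stained cells.

We cannot assume this happens in melanoma cells, but there is reason to check. In HeLa cells, this dose of SiR-actin can cause aggregates and blebs in six hours, and verapamil can bring blebbing within one. Tracking rules out labelling after fixation, so change to SiR-XActin, which holds filaments much more loosely. Apply 0.5–1 µM for about two hours, without verapamil, and leave it on. First pilot inhibitor and vehicle, each with and without probe, for the full twelve hours. Speed and blebbing in transmitted light should be unaffected by the probe in either arm.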